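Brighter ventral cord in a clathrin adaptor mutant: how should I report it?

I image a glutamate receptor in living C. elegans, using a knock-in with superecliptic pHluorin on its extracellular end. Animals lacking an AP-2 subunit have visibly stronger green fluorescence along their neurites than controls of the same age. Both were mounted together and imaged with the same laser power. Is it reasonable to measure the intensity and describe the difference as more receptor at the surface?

Yes, that is the appropriate reading. Brightness becomes ambiguous when a label keeps shining after uptake. This can happen in animals that continuously secrete a GFP nanobody, where labeled receptor piles up in endosomes and an endocytosis mutant can end up darker than normal.

Your fluorophore is superecliptic pHluorin on the outer end of the receptor. After internalization it faces the acidic vesicle lumen and goes nearly dark, so it builds no comparable store of light. Neurite fluorescence mainly reports exposed receptor, and an increase fits slower removal from the membrane.

Go ahead with the standard analysis. Choose the same stretch of cord in every animal, blind to genotype, and make summed projections of equal depth. Subtract nearby background, check that no pixels are saturated, and calculate intensity per micron. Normalize to controls from the same session, and treat each animal as one observation. Report the result as increased surface receptor, with an effect size and confidence interval. A claim about the fraction at the surface would also require measuring total receptor.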